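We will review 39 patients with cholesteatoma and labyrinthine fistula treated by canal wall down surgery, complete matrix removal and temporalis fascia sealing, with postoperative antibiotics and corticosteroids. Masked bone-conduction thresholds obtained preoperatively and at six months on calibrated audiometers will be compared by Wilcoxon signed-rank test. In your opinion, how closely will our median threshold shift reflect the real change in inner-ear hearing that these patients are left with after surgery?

Bone conduction stimulates the cochlea through the skull, largely bypassing the canal and middle ear that surgery alters, while masking stops the opposite ear from responding. Middle-ear mechanics contribute a little, mainly around 2 kHz, but it remains the standard clinical measure of cochlear function. Pairing makes each ear its own baseline.

The timing would mislead only if many ears were still changing appreciably at six months. Cochlear injury from opening a fistula usually appears immediately or within days, and reversible loss from drilling or serous labyrinthitis generally settles over weeks to about three months. By six months, the fascia should have healed and the perioperative drugs will be long finished. Occasional later changes would barely move the median of 39 patients.

Your median shift should therefore closely reflect the typical lasting change in inner-ear hearing, to within roughly one 5 dB audiometric step. The Wilcoxon test suits these paired data. Report the median with its confidence interval and the numbers of ears that improved, stayed stable or worsened.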